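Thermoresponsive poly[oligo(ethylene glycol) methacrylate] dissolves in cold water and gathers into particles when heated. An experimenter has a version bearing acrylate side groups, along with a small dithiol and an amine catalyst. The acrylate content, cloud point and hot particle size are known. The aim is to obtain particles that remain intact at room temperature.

Dissolve polymer, dithiol and amine together in tetrahydrofuran, at one thiol per acrylate, and promptly drip them into stirred, salt-free water at 70 °C. Keep the vessel hot and vented in a hood for two hours. This follows from how particles arise: collapse gathers chains, but only reagents among those chains can join them. Precipitating everything together plausibly traps the reagents, whereas heating an aqueous mixture can yield equally small, effectively unlinked aggregates. Evidence is limited to one copolymer, so confirm by light scattering that yours swells on cooling instead of dissolving.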